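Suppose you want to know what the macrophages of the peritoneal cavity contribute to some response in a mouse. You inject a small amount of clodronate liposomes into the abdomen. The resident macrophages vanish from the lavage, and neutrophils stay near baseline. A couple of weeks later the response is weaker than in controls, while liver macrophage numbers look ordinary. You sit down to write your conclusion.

If you write that only cavity macrophages were lost, you have mistaken a refilled liver for an untouched one. Liposomes leave by the lymphatics and reach the bloodstream, where Kupffer cells swallow them. Even at 0.0625 mg, most of those cells are gone by tomorrow. Monocytes then take their places. Your quiet neutrophils told you only about inflammation.

How do you catch this? Above all, look early. Take liver, omentum and lavage from both groups at 24 hours, then again when the experiment starts and ends. Draw your Kupffer gate around F4/80-high, CD11b-intermediate cells, and only afterwards ask what fraction express TIM4. Fresh recruits lack it, so that fraction stays low when numbers recover. They can gain it eventually, which is why long experiments need fate mapping or shielded chimeras.

In the omentum, divide by CD102 before comparing TIM4. The evidence for partial loss there is indirect, so check your own early samples.

Finally, give purified cavity macrophages back and see whether the response returns. Until then, your conclusion concerns depletion in several tissues.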